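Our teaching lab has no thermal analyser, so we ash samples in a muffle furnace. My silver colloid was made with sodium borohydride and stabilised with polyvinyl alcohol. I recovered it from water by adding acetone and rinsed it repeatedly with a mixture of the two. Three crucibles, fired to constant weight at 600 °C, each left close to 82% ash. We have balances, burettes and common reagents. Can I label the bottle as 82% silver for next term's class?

For now, write "at most 82% silver". Your reduction also produced sodium borate, which is poorly soluble in aqueous acetone and may have outlasted the rinses. A furnace removes its water but leaves the salt in the ash. Constant weight and matching crucibles cannot expose this, since every portion would carry the same contaminant.

Your burettes can settle it.

1. In a fume hood, digest about 0.200 g of accurately weighed powder in nitric acid. Boil off the nitrogen oxides, cool and dilute.

2. Add iron(III) indicator and titrate with standardised 0.100 M thiocyanate to a lasting faint red-brown colour.

3. Calculate the silver fraction as molarity × titre in litres × 107.87 / sample mass in grams. Put this value on the bottle.

4. Compare it with 0.82. A match supports ash that is all silver, whereas a deficit warrants sending a sample for boron and sodium analysis. There is too little evidence to predict the gap beforehand.

If the class needs salt-free particles, dialyse them against water, dry them and titrate again.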